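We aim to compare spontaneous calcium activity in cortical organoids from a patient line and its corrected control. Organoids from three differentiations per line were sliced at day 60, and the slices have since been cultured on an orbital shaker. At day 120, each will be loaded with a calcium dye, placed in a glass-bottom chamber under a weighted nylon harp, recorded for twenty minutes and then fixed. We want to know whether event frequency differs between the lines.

The existing slices are suitable, and the study will proceed on its current schedule. Time spent floating matters when a slice must attach to coated glass and send out processes. For that purpose, organoids are best kept whole and plated 1–3 hours after cutting, even at the price of a dead core. Here a harp holds the tissue down for a short recording, and nothing depends on adhesion. Early slicing therefore keeps its advantage of limiting necrosis.

1. We will maintain both lines in suspension with the same medium and feeding schedule, recording the parent organoid and differentiation of every slice.
2. At day 120, a person unaware of genotype will exclude torn or visibly degenerating slices. Exclusions will be reported for each line.
3. Dye concentration, loading time, recording solution and temperature will be held constant. The lines will alternate within each session so that drift over the day does not resemble a genotype effect.
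4. Each slice will settle under the harp for the same period before recording. Illumination, frame rate and imaging depth will be matched.
5. Movies will be corrected for motion, and cell outlines will be drawn blind to line. If a slice shifts, we will check the seating of the harp and the perfusion rate.
6. After background subtraction, each trace will be expressed as ΔF/F = (F − F0)/F0, where F0 is its baseline fluorescence. One event threshold, set before unblinding, will apply throughout.
7. Frequency will be calculated as events divided by minutes recorded, then averaged within each slice and organoid. Cells from one organoid will not count as independent replicates.
8. We will estimate the difference between lines with a confidence interval, accounting for differentiation batch, and stain the fixed slices to check the neuronal and astrocytic content of the recorded regions.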